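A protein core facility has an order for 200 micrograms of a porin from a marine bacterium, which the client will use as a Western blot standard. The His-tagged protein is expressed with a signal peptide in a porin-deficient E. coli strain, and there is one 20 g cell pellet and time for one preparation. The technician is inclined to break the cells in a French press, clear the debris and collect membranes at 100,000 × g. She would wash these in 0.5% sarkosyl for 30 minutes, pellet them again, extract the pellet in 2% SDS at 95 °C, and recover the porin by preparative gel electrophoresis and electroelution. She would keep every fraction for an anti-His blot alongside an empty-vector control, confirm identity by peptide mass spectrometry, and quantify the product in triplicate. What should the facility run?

A Western blot standard needs the correct polypeptide in a known amount, so the loss of folding and trimer structure in hot SDS costs the client nothing. Heating also helps release porin associated with peptidoglycan and should give a single monomer band for excision. Residual SDS and lipopolysaccharide would matter in a functional or cellular assay, but hardly at all in a sample destined for another gel.

Sarkosyl deserves more thought, because it can dissolve some outer membrane proteins along with the inner membrane, and a marine porin assembled in E. coli may be less resistant than the host's own. Poor export could likewise leave the protein in inclusion bodies that sediment with the debris. Either is plausible, but neither destroys the product. Every fraction is being kept, the anti-His blot will locate the protein, and preparative electrophoresis can accept material from a pellet or a concentrated wash. A pilot extraction would mostly duplicate that protection.

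Contamination by a comigrating protein is limited by the porin-deficient host, and any substantial contaminant, such as OmpA, should be evident in the peptide mass spectrometry. The empty-vector control addresses host proteins that react with the antibody. Electroelution loses material, but 200 micrograms from 20 g of cells requires only 10 micrograms recovered per gram, which even modest expression should supply. SDS and electrophoresis buffer do disturb some protein assays, although choosing a compatible assay and matched blank is an ordinary part of the planned quantification. Nickel purification would add handling and losses without a clear benefit for this use.

The facility should run the preparation as the technician proposes, from the French press and sarkosyl wash through hot SDS extraction and electroelution, with the blot, identity check and triplicate quantification already planned.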